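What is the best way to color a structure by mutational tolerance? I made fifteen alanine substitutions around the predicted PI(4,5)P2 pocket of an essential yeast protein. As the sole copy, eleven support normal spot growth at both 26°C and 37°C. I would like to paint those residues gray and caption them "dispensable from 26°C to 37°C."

Hold off on the gray, because two endpoints cannot support that caption. Pocket mutants can grow at 37°C while failing at 35°C, possibly because heat supplies more PI(4,5)P2 to a weakened site. Only a few examples are known, so check yours directly. Spot all fifteen beside wild type at 26, 30, 35, and 37°C, repeat any reversal, and color each residue by its mutant's worst growth relative to wild type. Until then, write "grows at 26°C and 37°C; intermediate temperatures untested." Include 35°C from the outset with your next batch.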